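An exercise physiologist might reasonably assume that fluid drunk, minus urine passed, equals fluid retained. Concentrated milk drinks, however, can increase the water lost in stool, and the formula scores that loss as successful rehydration. Whenever a remainder is given one name, everything left unmeasured swells it.

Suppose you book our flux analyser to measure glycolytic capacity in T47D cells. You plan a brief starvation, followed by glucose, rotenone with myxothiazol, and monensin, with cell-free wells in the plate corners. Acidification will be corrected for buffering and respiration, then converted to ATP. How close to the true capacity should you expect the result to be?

This calculation also names a remainder. Total acid corresponds to the drink, respiratory acid to the urine, and any unrecognised acid to the stool water. We would therefore suspect a high result, making your cells seem better able to switch to glycolysis than they are.

MCF7 cells treated this way show about 15–18% of their glucose capacity with no sugar at all. That figure may not hold for T47D, so please include glutamine-only and pyruvate-only wells with identical starvation, injections and timing. Report each floor as a fraction of the glucose result.

Unlike stool, this contribution has no identified source, and subtracting it gives only a sensitivity estimate. If you need an absolute capacity, measure lactate release and proton production over the same interval in glucose and glutamine wells. Acid exceeding lactate in the glucose wells by roughly the floor would support subtraction.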